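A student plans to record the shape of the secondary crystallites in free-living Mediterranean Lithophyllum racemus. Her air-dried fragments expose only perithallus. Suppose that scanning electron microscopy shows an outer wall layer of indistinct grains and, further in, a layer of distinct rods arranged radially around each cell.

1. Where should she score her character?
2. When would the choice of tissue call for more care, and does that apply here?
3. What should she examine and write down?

1. She should score it in the perithallus she already has. Secondary crystallites remain visibly rod-shaped in that tissue, so these fragments can answer her question.

2. More care would be needed if she were scoring primary crystallites, which make up the outer layer. In this species and L. pseudoracemus, those are regular rhomboids in the hypothallus but irregular in the same plant's perithallus and often its epithallus. An indistinct patch could then prompt a false record of absence. Laboratories differ on this contrast, so someone studying the outer layer should check it across tissues in their own material. Her character is the secondary layer, and its rods are readable despite the grains outside them.

3. She should locate the crystallites that stand perpendicular to the cell membrane, distinguishing them from both the outer layer and any granular lining of the cell cavity. After confirming their shape in several cells, she should write, "Secondary crystallites in the perithallus are radial rods."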